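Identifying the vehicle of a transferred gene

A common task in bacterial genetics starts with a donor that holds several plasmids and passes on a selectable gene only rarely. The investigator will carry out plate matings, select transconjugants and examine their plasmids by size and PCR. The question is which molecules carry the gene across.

Most people first try one convenient recipient. That can hide routes, because different recipients can yield different main products, as with one Salmonella donor bearing IncA/C and IncX1 plasmids. Laboratories do not all find the same, so test your donor. Grow independent cultures, split each among several recipients, and see whether product type follows recipient or culture. If it follows culture, add independent matings. Report every recipient separately, and confine your conclusion to those strains even when they agree.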